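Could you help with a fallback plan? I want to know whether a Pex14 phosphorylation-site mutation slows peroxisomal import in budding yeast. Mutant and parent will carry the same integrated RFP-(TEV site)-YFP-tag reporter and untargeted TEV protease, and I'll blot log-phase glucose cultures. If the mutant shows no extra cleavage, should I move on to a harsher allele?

Consider what is supposed to stop your clock: passage through a pore that lets bound proteins through together. Such a pore need not separate an enzyme from its substrate, so the clock can keep running on the far side.

Here TEV probably rides in on the reporter and cuts within peroxisomes. The parent would lose the protection that faster import should earn it, and you might abandon an informative mutant. Between tags, similar blots can mask a roughly tenfold gap in import before cleavage. Whether your allele hides anything needs checking.

Keep it, and look at where RFP accumulates. Only cutting before entry leaves it stranded outside peroxisomes. With reporter expression matched, test no protease and a hundredfold range of doses by confocal microscopy. Choose a common dose with measurable red signal in both places, and identify peroxisomes by YFP. Provided peroxisomal volume is similar, slower import should lower the background-corrected ratio of peroxisomal to cytosolic RFP.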